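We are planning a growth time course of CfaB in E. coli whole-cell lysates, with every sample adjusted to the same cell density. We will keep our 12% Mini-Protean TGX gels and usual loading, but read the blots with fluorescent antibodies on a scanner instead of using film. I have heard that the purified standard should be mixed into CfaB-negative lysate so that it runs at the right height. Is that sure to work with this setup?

Yes, you can rely on it to bring the standard to about the native position, though you should not demand a match to the pixel. On those gels, CfaB consistently runs higher in E. coli whole-cell lysate than it does when purified. The offset arises during electrophoresis, so a scanner will show it just as film does. Against the pure standard alone, ordinary CfaB would look too large throughout your time course.

The responsible component is unsettled, but the fix does not depend on identifying it. A matched mixture reproduces the cell material, the buffer and the total load together.

Prepare the negative lysate in the same buffer and at the same density as your time points. Add purified CfaB to give 500 ng per lane, and prepare another 500 ng without lysate. Include negative lysate alone to show background fluorescence bands. Mix all samples 1:1 with 2x Laemmli buffer and load equal volumes. Put the two standards side by side from the first gel onward, and track the band level with the mixture across your time points.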